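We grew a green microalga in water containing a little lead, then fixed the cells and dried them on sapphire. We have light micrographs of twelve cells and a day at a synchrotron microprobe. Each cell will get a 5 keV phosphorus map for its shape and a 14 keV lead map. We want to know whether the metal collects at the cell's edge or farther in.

Record the 14 keV lead map first and the 5 keV outline last. Fluorescence requires absorption, which deposits energy. In thin specimens,

dose ∝ fluence × E × mass energy-absorption coefficient.

The coefficient falls roughly as 1/E³, so equal fluence gives about (14/5)², or eight times, more dose at 5 keV. That may explain why even fixed, dried cells can shrink there. Edge lead mapped afterwards would appear internal, and aligning substrate marks cannot undo contraction. Reports are mixed, so photograph your algae again afterwards and compare diameters.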